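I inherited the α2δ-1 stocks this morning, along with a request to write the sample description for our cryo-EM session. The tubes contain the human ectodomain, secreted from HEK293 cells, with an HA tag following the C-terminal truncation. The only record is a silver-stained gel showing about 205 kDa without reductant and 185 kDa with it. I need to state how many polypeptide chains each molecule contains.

I'm tempted to write two, but this ectodomain can show that whole drop while largely uncut. I need to see whether its C-terminus actually leaves.

I'll blot both conditions for HA. Strong signal at 185 kDa, with little near 25, would point to one chain. I'll also get MALDI masses with and without DTT, since departing δ should cost about 11 kDa plus sugar. If HA stays and the masses match, I'll write "predominantly one chain". Until then, my description will read "probably mostly uncleaved, not yet tested".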